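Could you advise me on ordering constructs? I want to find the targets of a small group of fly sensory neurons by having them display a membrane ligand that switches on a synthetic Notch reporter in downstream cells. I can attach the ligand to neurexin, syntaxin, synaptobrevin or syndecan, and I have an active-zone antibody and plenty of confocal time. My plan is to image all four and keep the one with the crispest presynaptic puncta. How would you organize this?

A cell lights up when its receptor meets enough ligand on a touching membrane, whether or not a synapse is there. Crisp puncta therefore guarantee little. Neurexin and syntaxin fusions can look presynaptic yet mark unconnected cells, whereas syndecan can be visible along axons and still trace selectively. Let known non-partners decide.

Build synaptobrevin and syndecan first. Put the ligand's extracellular domain after synaptobrevin's transmembrane segment or at syndecan's amino terminus, and give the receptor neuroligin's intracellular domain.

Express each ligand in one olfactory receptor neuron class, with the receptor and a membrane-bound reporter in projection neurons of many glomeruli. Any labeled neuron whose dendrites occupy only a non-donor glomerulus is an error. Discard constructs that produce more errors than driverless controls do. Check that the expected cells appear too, and stain for tagged receptor if they are missing.

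Then compare the surviving ligands in your own circuit. The evidence for these two is narrow and labs disagree, so check them against non-partners there as well, and again whenever you raise the dose.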